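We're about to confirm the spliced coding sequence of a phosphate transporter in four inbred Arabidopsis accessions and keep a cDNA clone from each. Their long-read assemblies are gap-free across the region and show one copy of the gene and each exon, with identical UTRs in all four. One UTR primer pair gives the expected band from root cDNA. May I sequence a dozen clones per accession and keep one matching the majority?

Using one primer pair and taking the majority can mislead when an accession has duplicated first exons with different 5′ UTRs, because the primer may favour one copy's transcript. Your assemblies show a single copy of every exon and identical UTRs, so that cause is absent. Go ahead with the pair you have.

Amplify with a proofreading polymerase and a modest number of cycles, clone the products, and sequence your dozen inserts across their full length. Align the reads to the assembly of the accession they came from. This will confirm the exon junctions and distinguish true differences between accessions from errors introduced during cloning.

An isolated base change that is missing from the assembly is most likely a reverse transcription, PCR or sequencing error. If a retained intron or alternative junction recurs, note it as a possible splice variant. For each accession, keep a clone that matches both the majority sequence and the genomic exons, and check that its reading frame is complete before freezing the stock.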